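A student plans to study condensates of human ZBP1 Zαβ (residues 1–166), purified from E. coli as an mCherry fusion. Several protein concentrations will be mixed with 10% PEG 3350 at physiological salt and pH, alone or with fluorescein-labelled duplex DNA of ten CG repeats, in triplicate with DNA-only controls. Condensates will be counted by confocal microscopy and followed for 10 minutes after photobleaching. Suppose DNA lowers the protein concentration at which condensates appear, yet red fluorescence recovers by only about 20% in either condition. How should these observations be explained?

The red signal reports where mCherry is concentrated, and its recovery reports replacement of bleached molecules by unbleached ones. Neither measurement directly reports liquidity or DNA conformation.

The first question is whether the lower threshold could appear without any DNA-promoted assembly. PEG might condense the DNA itself, but that is unlikely for such a short duplex under these conditions, and the DNA-only controls would reveal it. Fluorescein bleed-through is small with ordinary sequential imaging and would show in the same controls. PEG and the tag may shift the absolute threshold, but both are present with and without DNA. The comparison therefore holds, and it has a natural mechanism: each protein has two binding domains, and each 20-base-pair duplex can accommodate several domains, allowing cross-linking.

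The second question is whether liquid droplets could recover this poorly. Bleaching a whole droplet makes recovery depend on supply from the dilute phase, and continued imaging can bleach the replacements. However, a protein of roughly 45 kDa diffuses across micrometres in seconds or less in the surrounding solution, so ten minutes is generous. Imaging losses would have to be severe to disguise full recovery as 20%, and would be obvious in neighbouring unbleached droplets. Conversely, some mCherry returns from a reversible dark state without moving, so even a completely static assembly could recover slightly. That would only strengthen the finding of low mobility.

The likeliest explanation is that Zαβ forms condensates under crowding, that DNA promotes their formation through multivalent binding, and that they are largely gel-like or solid, with roughly 80% of the protein not exchanging within ten minutes. The observations are compatible because the threshold reflects how favourable assembly is, whereas recovery reflects how quickly contacts rearrange. Similar recovery without DNA suggests that protein contacts suffice for the arrest. Attributing the threshold shift specifically to Z-DNA would require a comparison duplex that resists the Z form or a binding-deficient mutant.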